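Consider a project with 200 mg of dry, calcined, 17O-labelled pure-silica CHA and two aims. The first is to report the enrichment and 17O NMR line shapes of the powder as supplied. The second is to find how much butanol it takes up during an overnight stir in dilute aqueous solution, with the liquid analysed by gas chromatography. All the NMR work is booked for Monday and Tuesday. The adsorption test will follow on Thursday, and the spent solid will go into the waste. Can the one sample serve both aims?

Record all the 17O data on the dry powder first, just as the schedule provides. With the work in that order, one sample serves both aims.

Order matters because pure-silica zeolites exchange framework oxygen with liquid water at room temperature, even when they are hydrophobic and have no detectable silanols. In CHA, ordinary water takes existing label out. Powder diffraction and 29Si NMR often barely change, and neither measures which oxygen isotope is present. Anyone who needs the label after an aqueous treatment must therefore try that treatment on a small portion against a dry control, and remeasure any solid that has been wet.

Here, however, the powder meets water only after its last spectrum, and it is then discarded. Exchange on Thursday cannot alter data collected on Tuesday, and the butanol result makes no use of the enrichment. The ordinary procedure applies.

1. Pack a weighed amount of dry powder into the rotor and record a short-flip-angle 17O magic-angle-spinning spectrum.

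2. Measure a weighed standard of known enrichment under the same conditions. Obtain the sample's enrichment by comparing intensities per scan and per amount of oxygen.

3. Collect the remaining spectra needed for the line shapes, and save the data.

4. Unpack and reweigh the powder, then stir it overnight in a known volume of butanol solution in a closed vial.

5. Separate the liquid and analyse it alongside the starting solution. The uptake per gram is the fall in concentration multiplied by the solution volume and divided by the mass of zeolite.

6. Discard the spent solid.

A dry control for label loss would use up material without informing either result. Report the enrichment and line shapes as those of the powder as supplied, and run the adsorption test as booked.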